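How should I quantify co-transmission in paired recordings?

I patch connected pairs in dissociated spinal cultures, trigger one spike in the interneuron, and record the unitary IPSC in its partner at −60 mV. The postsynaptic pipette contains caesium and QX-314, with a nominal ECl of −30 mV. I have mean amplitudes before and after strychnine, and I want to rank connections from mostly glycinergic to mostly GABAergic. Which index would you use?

Two chloride-permeable receptors need not share a reversal potential, even under whole-cell dialysis. GABA-A and glycine responses may reverse 10–15 mV from each other and as far as roughly 30 mV below nominal ECl. Since each amplitude equals g × (V − E), your ranking could mostly reflect how close each partner's GABA reversal lies to −60 mV.

Build the index from conductances. For every pair, fire the interneuron while stepping its partner through potentials between −105 and +15 mV. Repeat under strychnine, and finish with gabazine to verify that nothing remains. Subtract the baseline, average over a fixed window after the spike, and adjust voltages for junction potential and series resistance error.

Spline-fit both relations. The drug-resistant one describes GABA, and their difference describes glycine. Rank connections by g_GABA/(g_GABA + g_gly), using slopes taken at the same potential.

Evidence for separate reversals is inconsistent, and cultures may behave differently from slices, so inspect the zero crossings in your pairs. Where they coincide, an amplitude ratio will serve.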